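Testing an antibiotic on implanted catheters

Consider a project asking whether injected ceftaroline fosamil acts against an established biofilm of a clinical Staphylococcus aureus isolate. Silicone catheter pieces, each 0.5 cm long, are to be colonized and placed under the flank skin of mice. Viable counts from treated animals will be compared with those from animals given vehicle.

These counts come from bacteria that survive on the recovered tubing, including its inner wall, and they can make an active drug appear inactive. Vancomycin can fail on intact pieces while lowering S. aureus counts on pieces split lengthwise, though the split itself is not a proven cause. A new drug should therefore be piloted on both.

Split half of one batch before inoculation, opening every channel, and colonize all pieces alike. Implant both forms in separate pockets of each mouse, setting split pieces lumen down against the tissue. When untreated counts plateau, give vehicle, ceftaroline fosamil or reference vancomycin to separate groups of several animals. Note plugging and orientation at removal. For each form, average log10 CFU within animals and subtract the treated group mean from the vehicle group mean. Repeat the experiment.

Where neither form responds, investigate dose, susceptibility and biofilm tolerance. Where both respond alike, continue with intact pieces. Where split pieces respond clearly better, adopt them, disclose any lower vehicle counts that might flatter the drug, and report activity against tissue-exposed biofilm.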